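Dear colleague,

You might read "years in 95% ethanol at room temperature" on a jar of spiders and decide that their RNA is gone. You could be giving up thousands of coding sequences. Drying by alcohol probably slows the decay, and overlapping scraps are enough to assemble a gene.

You might equally reject alkaline extraction for sequencing tuberculosis cultures, since alkali unzips DNA and the library enzyme needs it paired. Yet certain alkaline extracts work well after clean-up, for reasons nobody has established. The chemistry differs, but both predictions overlook how much usable material rough treatment can leave.

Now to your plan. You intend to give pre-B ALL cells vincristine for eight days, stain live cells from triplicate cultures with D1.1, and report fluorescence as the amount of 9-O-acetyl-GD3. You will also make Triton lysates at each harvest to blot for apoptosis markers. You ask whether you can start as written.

I imagine that you never considered putting D1.1 on those blots. A small lipid should run off, and an acetyl ester hardly sounds durable. But the gel is your jar of ethanol, or your alkali: protein-bound 9-O-acetyl sialic acid can come through both it and the transfer. If the drug increases antibody-reactive proteins, you could announce a rise in ganglioside that never occurred.

No analogy would tell you the particulars. In pre-B ALL lysates, D1.1 detects numerous proteins, probably through sugars resembling the lipid's. One band near 100 kDa is attributed to sialylated nucleolin, and another lies near 75 kDa, though your line may differ. Your fluorescence therefore cannot be called ganglioside alone.

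Before starting, make a lysate in 1% Triton X-100 at pH 7.4. Probe neighbouring strips with D1.1, anti-nucleolin and a probe for 9-O-acetyl sialic acid. Then add enough cells to each harvest for a lipid extract, keep it away from alkali, and measure the ganglioside by thin-layer immuno-overlay.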